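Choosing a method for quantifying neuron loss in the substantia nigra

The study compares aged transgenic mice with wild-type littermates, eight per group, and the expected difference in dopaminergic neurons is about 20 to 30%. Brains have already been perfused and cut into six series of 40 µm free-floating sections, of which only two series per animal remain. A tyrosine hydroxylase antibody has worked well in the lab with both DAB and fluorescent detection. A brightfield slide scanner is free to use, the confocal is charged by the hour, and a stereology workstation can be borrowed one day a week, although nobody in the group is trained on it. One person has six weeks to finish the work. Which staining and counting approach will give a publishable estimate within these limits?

I would use TH with DAB and count with the optical fractionator on the borrowed workstation. Reviewers expect stereology, and DAB will not fade while a beginner learns. At two to three hours per brain, sixteen brains will take about five workstation days, so arrange training now.

1. In week one, stain one series from every animal together and keep the other in reserve. Every sixth section should give about six through the nigra. Incubate in primary for 48 hours at 4°C for good penetration.
2. Add a light cresyl violet counterstain. Counting TH-negative neurons too helps distinguish cell loss from reduced TH expression.
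3. Code the slides and outline the pars compacta at low power, using consistent atlas landmarks to exclude the ventral tegmental area.
4. Pilot one brain per genotype on the training day, using a 60x or 100x oil objective. Start with a 50 by 50 µm frame, a 120 by 120 µm grid, a 10 µm disector and 2 µm guard zones. Measure mounted thickness first, since sections often shrink by half or more.
5. Tighten the grid if needed to count 150 to 200 neurons per animal across both sides, aiming for a coefficient of error of 0.10 or less.
6. Count four brains a week in weeks two to five, mixing genotypes and leaving week six for overruns. Compare totals per animal. Eight per group should detect a 25% loss if variation between animals is around 15%, although 20% is less assured.

If workstation access falls through, stain the reserve series fluorescently and apply the same counting rules to systematically sampled confocal stacks in Fiji, paying only for acquisition. Counting scanned DAB sections in QuPath is the free fallback, but it gives relative profile counts that are biased by changes in cell size. Scan the slides anyway, because striatal TH density is useful supporting evidence if your series includes the striatum.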